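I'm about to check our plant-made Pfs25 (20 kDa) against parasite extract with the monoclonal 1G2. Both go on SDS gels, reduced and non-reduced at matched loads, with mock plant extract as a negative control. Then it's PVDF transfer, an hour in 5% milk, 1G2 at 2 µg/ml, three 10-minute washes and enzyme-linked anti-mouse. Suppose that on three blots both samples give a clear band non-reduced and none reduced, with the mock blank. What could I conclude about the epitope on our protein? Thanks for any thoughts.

Let's follow a Pfs25 molecule through the blot. Without reductant, it gets coated in SDS, but its disulfides keep the EGF-like domains pinned together. During transfer and blocking it sheds detergent and can present its local structure to 1G2. With reductant, those pins are gone and the chain opens. It might reoxidize during the waits, but substantial correct refolding would restore a band, and we see none.

Could the opened chain simply fail to reach or stay on the membrane? We would need nearly complete loss, specific to reduction, for both samples on all three blots. Reduced proteins of about 20 kDa normally leave gels readily and bind PVDF well through milk and washes. A little may pass through, but hardly enough to erase a clear band. A 0.2 µm membrane limits that, and a protein stain can confirm retention if we want.

So we can conclude that the plant-made protein carries a disulfide-dependent, conformational 1G2 epitope, behaving like the parasite's, with the blank mock arguing against plant cross-reactivity. That supports native-like folding at this site, though it doesn't tell us what fraction of molecules is correctly folded or whether every other domain is.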